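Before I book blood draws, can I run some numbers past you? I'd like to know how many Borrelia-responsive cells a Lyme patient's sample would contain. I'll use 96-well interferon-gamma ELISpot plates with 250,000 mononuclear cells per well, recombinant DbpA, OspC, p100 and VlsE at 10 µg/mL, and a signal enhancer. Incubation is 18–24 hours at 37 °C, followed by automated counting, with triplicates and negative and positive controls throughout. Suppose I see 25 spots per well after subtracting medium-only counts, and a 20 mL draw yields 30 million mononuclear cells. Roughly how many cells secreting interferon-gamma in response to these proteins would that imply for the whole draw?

Interferon-gamma ELISpot is well established for counting rare antigen-responsive cells among blood mononuclear cells. It relies on viable memory T cells, enough antigen-presenting cells in close contact with them, and secreting cells sparse enough to leave separate spots. This sample should meet those conditions. Unfractionated mononuclear cells include monocytes that can process whole proteins within 18–24 hours, 250,000 cells per well is a conventional density, and 25 spots is far below the level at which spots merge. One spot can therefore reasonably be treated as one secreting cell.

Antigen dose could matter if 10 µg/mL lay on a steep part of the response curve. It is a customary, fairly generous concentration for recall responses to proteins, and these responses generally change gradually with dose. A pipetting error of 10–20% should shift the count by less than the ordinary counting variation, which is roughly 10–15% for a triplicate mean at this level. A severalfold dosing error would probably be needed to alter the estimate materially.

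The enhancer could also add background, but subtracting wells that contain the same enhanced medium removes that contribution. Any improved detection of weak responders simply forms part of the conditions under which the frequency is defined.

The calculation is therefore direct. A net count of 25 per 250,000 is 1 in 10,000, or 100 per million mononuclear cells. A yield of 30 million cells equals 120 wells, so the draw contains roughly 3,000 cells that secrete interferon-gamma in response to these proteins, or about 150 per mL of blood. This takes the 25 spots to represent the four proteins pooled, and it counts recovered cells that respond under these assay conditions. Cells recognising other Borrelia antigens or making only other cytokines would be additional.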